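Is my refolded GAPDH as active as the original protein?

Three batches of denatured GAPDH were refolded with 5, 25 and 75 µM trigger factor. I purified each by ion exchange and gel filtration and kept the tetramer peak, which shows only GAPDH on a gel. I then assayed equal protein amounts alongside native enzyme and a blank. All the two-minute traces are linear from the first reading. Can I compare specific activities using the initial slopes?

A hasty answer would dismiss your slopes as underestimates because trigger factor was used, and would send you off to repeat sound measurements. Your initial rates are appropriate.

That worry applies when a refolding mixture goes directly into the assay. Chaperone then rebinds nearly folded subunits and postpones their assembly, sometimes for ten minutes or more, so recovery has to be read from the later, steepest linear part of the curve. You loaded purified tetramers. Assembly has already happened and the chaperone has been removed, which fits the immediate linearity you see.

Subtract the blank from each initial slope in absorbance units per minute. For NADH at 340 nm in a 1 cm cell, divide by 6.22 and multiply by the assay volume in millilitres to obtain µmol per minute. Divide by the milligrams of enzyme added, and compare with the native value using replicates.

The result tells you how active the isolated protein is. To state overall recovery, you would also need the amounts you started with and collected.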